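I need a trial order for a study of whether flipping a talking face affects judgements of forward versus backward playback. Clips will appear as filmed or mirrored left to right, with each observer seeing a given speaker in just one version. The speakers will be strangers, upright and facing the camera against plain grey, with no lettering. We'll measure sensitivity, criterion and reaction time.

A second image manipulation inside a normal-or-abnormal judgement makes me pause. If it visibly makes some trials look peculiar, it probably gets drawn into the answer, and switching may cost time. That is the likely reason why interleaving upright and inverted faces can tilt upright trials towards "forward" and slow inverted ones, and why inversion belongs in counterbalanced blocks.

But observers have to see a difference for that to happen. A mirrored stranger is simply another ordinary upright face. With no lettering and no original to compare, there is no conspicuous category to pair with "backward", and no evident switch.

Ordinary randomisation will do. I'll balance which speakers are mirrored across observers, include equal numbers of forward and backward clips in each version, and shuffle the whole list afresh for each person.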